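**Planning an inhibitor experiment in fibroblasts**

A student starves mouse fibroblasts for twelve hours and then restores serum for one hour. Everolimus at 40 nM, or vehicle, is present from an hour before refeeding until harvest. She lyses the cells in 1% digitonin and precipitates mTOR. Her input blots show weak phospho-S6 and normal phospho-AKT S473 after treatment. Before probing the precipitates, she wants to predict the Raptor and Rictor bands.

Predict that both bands will be weaker than with vehicle. It is tempting to exempt Rictor because short rapalog treatments usually spare mTORC2 signaling. However, phospho-AKT reflects the balance of kinase activity, phosphatases and feedback, while a precipitate contains only partners that stay attached through extraction. How the drug binds appears to be the better guide. Everolimus, which recruits FKBP12, can reduce recovery without lowering phospho-AKT, whereas ATP-competitive sapanisertib can do the reverse.

To test the prediction, divide each partner band by the mTOR band in its lane, then divide the treated ratio by the vehicle ratio. Use four or more matched biological replicates, and confirm by precipitating Rictor and probing for mTOR. Include a dish that is never refed, because serum itself increases Rictor recovery and the drug might simply prevent that rise.

A weaker Rictor band shows that less association is recoverable. It does not prove that mTORC2 came apart inside the cell. The mechanism is unsettled, and other cells, detergents and feeding schedules need their own tests.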